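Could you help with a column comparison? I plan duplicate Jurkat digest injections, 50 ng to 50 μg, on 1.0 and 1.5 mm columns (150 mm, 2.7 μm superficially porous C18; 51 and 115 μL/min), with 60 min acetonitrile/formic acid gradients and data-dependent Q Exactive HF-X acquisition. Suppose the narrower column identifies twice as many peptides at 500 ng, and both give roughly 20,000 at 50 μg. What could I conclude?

Electrospray response largely follows peptide concentration at the column outlet. Your flow rates give matched linear velocities, and the 1.5 mm column has 2.25 times the cross-section, so the same injection elutes roughly twice as concentrated from the 1.0 mm column. That matters most when weak precursors limit identification. With plenty of sample, sequencing speed and coelution become limiting instead.

Could overload explain the tie at 50 μg? The narrower column holds roughly 0.1 g of packing, and the load is spread across tens of thousands of peptides. Some abundant ones may broaden, but that is unlikely to erase a twofold advantage. Automatic gain control also shortens fill times as signal rises, limiting Orbitrap overfilling. Convergence is what you would expect even with good peak shapes.

You could conclude that the 1.0 mm column gives substantially deeper coverage when sample is scarce, while both reach about 20,000 peptides with this method when sample is plentiful. Choose the 1.0 mm for limited material. At 50 μg either works, though the narrower one uses 56% less solvent.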